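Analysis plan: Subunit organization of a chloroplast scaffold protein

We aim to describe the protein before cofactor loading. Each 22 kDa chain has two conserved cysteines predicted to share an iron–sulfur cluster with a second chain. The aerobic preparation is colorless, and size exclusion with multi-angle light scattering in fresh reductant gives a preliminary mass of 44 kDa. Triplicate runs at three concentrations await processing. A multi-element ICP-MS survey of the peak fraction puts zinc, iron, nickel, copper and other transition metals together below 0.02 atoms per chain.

Basis of assignment. We will take the measured mass as that of the apo protein. This would be unsafe if metal content were unknown, since a colorless ion can occupy a shared cysteine site and pair otherwise separate chains. Such pairing needs at least 0.5 metal atoms per chain. The peak fraction contains enough to bridge only a few percent of the dimers, so metal cannot account for the peak. Chelation and ligand mutants are therefore unnecessary for this assignment.

Primary analysis. We will check detector normalization with a protein standard, calculate molar mass across each peak, and divide by the sequence mass. We will report the mean and standard deviation at each concentration. Nonreducing SDS–PAGE of an alkylated peak sample will confirm that the reductant prevented interchain disulfides.

Decision rule. A ratio near two at every concentration will be reported as a stable apo dimer over that range. A ratio that falls on dilution will be treated as reversible self-association. Either conclusion will apply to the isolated protein in this buffer.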